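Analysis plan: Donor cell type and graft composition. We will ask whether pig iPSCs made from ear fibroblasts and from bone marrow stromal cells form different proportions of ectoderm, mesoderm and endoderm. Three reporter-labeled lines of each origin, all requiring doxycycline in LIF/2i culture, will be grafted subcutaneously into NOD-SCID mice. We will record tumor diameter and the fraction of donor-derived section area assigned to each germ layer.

Collection will be timed from doxycycline withdrawal. Tumors of dependent pig iPSCs can regress within days of that change, even after seven weeks of induction, dropping to about half their size in a week. A conventional late endpoint could therefore lose samples or make unequal regression look like a donor effect. As the basis for this concern is a single line and is anecdotal, we will assess each of ours.

1. Each mouse will receive 1.5 million cells and about seven weeks of 2 mg/mL doxycycline in its water, a serviceable regimen that may not be the best. We will inject about twice as many mice as we need tumors.
2. Within each line, tumor-bearing mice will be randomized to stay on doxycycline or change to plain water.
3. Diameters will be measured at allocation and daily afterward, then expressed as fractions of the starting value. These readings will determine the harvest date.
4. If any line regresses, all groups will be collected one week after allocation, keeping the origins comparable. A tumor that halves or shrinks to 5 mm will be taken sooner, a precaution of uncertain benefit. Humane endpoints will take priority throughout.
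5. Both arms will be stained for βIII-tubulin, smooth muscle actin and SOX17. A blinded reader will score only reporter-positive tissue. Ectoderm will require supporting morphology, since βIII-tubulin is insufficient by itself.
6. Lineage fractions will be compared between origins within each arm, with the cell line as the replicate. Size change and days off doxycycline will accompany every result. We will also report absolute areas, because withdrawal might remove only undifferentiated cells and so raise the other fractions.

If all lines form three donor lineages on doxycycline, that arm will supply the primary comparison and later cohorts will skip withdrawal. Otherwise we will use the plain-water arm, extending maturation if every line holds or gains size and harvesting by one week if any regresses.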